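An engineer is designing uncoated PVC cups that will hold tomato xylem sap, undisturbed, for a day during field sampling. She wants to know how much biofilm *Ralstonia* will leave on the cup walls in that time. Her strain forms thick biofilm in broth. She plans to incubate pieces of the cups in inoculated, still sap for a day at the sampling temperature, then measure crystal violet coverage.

Any coverage reading belongs to a particular combination of organism, liquid, surface and incubation. It estimates the quantity of interest when that combination matches the one being asked about.

A mismatch arises when bare labware stands in for a plant's vessels. *Ralstonia* can form little biofilm in sap on PVC or glass despite abundant biofilm in broth, so a low value cannot show that it is incapable in sap. That question would call for comparing bare glass with glass coated in carboxymethyl cellulose–dopamine.

Here the question concerns uncoated PVC itself. The material, sap, stillness and duration all match the intended use. If the plastic limits biofilm, that limit belongs in the answer, and a coating would describe a cup she will never use.

Only background remains to be removed. She should stain inoculated pieces and pieces held in cell-free sap identically, average at least ten fields per condition, and calculate biofilm coverage = inoculated coverage − blank coverage. She should go ahead on bare PVC and report that value, however low.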